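Seeing walking honey bees spend equal time under ultraviolet and blue light, you might conclude that they treat the two alike. Yet when lamps are matched this way, most bees enter blue first. Ultraviolet probably makes up the difference by keeping its visitors longer. Any score fed by two processes can sit at its neutral value while both are strongly biased, provided that they pull in opposite directions.

**Exercise**

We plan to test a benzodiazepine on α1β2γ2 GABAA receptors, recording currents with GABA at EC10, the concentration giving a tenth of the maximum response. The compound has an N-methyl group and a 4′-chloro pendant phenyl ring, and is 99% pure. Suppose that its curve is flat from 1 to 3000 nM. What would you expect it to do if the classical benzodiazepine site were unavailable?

**Solution**

The current is also a single score, and a compound can push it both ways at once. Potentiation at the classical site corresponds to blue's extra entries, inhibition elsewhere to ultraviolet's longer visits, and the flat curve to equal time. Answering "nothing" could therefore overlook two activities. The current may well fall, perhaps by about a third. Limited evidence links this behaviour to 4′ halogens, although cancellation is inferred and the inhibitory site is unknown.

Bees' entries can simply be counted, but separating these actions takes a blocker. Repeat the full curve with 3 µM flumazenil, pre-applying both drugs, and confirm that flumazenil abolishes diazepam potentiation. Divide each current by that for GABA plus flumazenil, correcting against time-matched controls. With at least four independent experiments, accept inhibition if the ratio falls with concentration and its plateau's confidence interval excludes 1.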